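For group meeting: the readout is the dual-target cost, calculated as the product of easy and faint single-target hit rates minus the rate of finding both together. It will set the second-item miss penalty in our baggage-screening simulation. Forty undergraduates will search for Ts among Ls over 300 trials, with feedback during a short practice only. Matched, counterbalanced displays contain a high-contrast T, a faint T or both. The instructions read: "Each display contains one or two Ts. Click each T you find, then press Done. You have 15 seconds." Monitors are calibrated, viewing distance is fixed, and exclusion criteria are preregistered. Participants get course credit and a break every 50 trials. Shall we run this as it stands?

Let's see what has to happen for a faint T to become a hit. It has to be visible, and calibration, fixed distance and matched displays make that comparable across trial types. Fatigue should fall on all types alike, given the counterbalancing. Differences in ability make the two hits correlate, which could shrink a pooled cost, but the same formula works within each participant.

Then the person has to keep looking long enough to reach it, so what tells them to stop? When the faint T is alone, someone who has found nothing knows they aren't finished, because you've promised at least one T. They can search until time is nearly up and then click their best candidate. When that same T accompanies an easy one, they'll usually find the easy one first, and Done immediately becomes a reasonable answer.

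Isn't that early stopping just the effect you want? Partly, yes. But a screener can also give up before finding anything, since a bag may hold no threat, and your baseline removes nearly all those misses. Suppose easy hits are 95%, the promise lifts faint hits from 65% to 80%, and both are found on 55% of dual trials. The cost goes from about 7 points to 21 with no change in finding the second item.

Could the deadline cancel that? Only if people nearly always used all 15 seconds, and students earning course credit over 300 trials have every reason to move on. Withholding feedback doesn't help either, because the guarantee is in the instructions. I'd therefore expect an inflated penalty, and these data couldn't tell you by how much.

So change it before running. Add target-free displays, at a share as close to your simulation's as leaves enough target trials, and have the instructions say, "Each display contains zero, one or two Ts."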